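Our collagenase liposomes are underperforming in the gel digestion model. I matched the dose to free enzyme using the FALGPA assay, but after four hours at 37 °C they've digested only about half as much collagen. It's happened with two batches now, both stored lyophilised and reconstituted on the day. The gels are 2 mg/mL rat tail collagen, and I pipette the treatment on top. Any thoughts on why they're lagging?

Most likely, much of the enzyme is still encapsulated and can't reach the collagen. In order, I'd suspect:

1. Release is slow. Small peptides can enter some lyophilised liposomes, so even without lysis, FALGPA may have counted enclosed enzyme. Dose by released activity, or reduce cholesterol for faster release.
2. Processing has damaged collagen digestion, which FALGPA can miss because it needs no triple helix binding. Match doses on collagen, and lyophilise with trehalose at about 4:1 sugar to lipid by weight.
3. The liposomes stay near the surface. Try extruding to 100 nm.

Run gels with intact liposomes, liposomes lysed with 0.5% Triton X-100, and free enzyme with and without Triton, all with 5 mM calcium. If lysis closes the gap, delivery is limiting; otherwise, suspect damage. Peptide entry varies by formulation, so read the same samples with FALGPA. If lysis boosts only collagen digestion, FALGPA is counting enzyme that can't reach the gel. Add a 24 hour reading before reformulating, since catching up may reflect useful sustained release.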